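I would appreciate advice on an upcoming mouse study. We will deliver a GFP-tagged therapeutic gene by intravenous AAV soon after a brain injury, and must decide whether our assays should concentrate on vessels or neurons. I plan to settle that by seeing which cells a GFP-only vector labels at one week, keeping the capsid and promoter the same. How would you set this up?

Test both vectors, each in about three injured mice, at your study's dose, route and timing, with healthy reporter controls. At one week, score GFP against CD31, NeuN and cargo in matched lesion areas.

The reporter alone can point to the wrong cells. A week after stroke, intravenous PHP.eB-GFP labeling is about half endothelial, while NeuroD1-GFP labeling is mostly neuronal and about 1% endothelial. If that reflects the cargo helping vector out of injured vessels, your gene might do likewise. Choose your assays from the therapeutic group's pattern.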